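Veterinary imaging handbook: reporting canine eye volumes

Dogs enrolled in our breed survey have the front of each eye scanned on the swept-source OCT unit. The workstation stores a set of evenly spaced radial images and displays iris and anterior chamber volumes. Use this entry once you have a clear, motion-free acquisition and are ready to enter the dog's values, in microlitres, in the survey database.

1. Redraw the iris root to the ciliary body junction wherever it falls short, checking every slice. This matters most, because pigment conceals the root from the software even in clear images, and peripheral omissions cost the most volume.
2. Include the whole pupil margin and posterior pigment epithelium, since their faint borders also get trimmed.
3. Reset the angle apex and front lens surface, because they bound the chamber.
4. Ask a colleague to verify the outlines, as root placement is partly subjective.
5. Enter recalculated volumes, since the displayed iris value is probably low. For N full-width slices, use V ≈ (π/N) Σ(A × r) across all 2N halves, where A is outlined area and r is centroid distance from the scan axis.
6. Look again if the iris decreased or the chamber shifted beyond a few percent. In people, automatic readings tend to miss about 7-10% of the iris and overstate the chamber by only about 1%.
7. Keep both sets of values. Human offsets may not suit dogs, so ours must come from these pairs.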